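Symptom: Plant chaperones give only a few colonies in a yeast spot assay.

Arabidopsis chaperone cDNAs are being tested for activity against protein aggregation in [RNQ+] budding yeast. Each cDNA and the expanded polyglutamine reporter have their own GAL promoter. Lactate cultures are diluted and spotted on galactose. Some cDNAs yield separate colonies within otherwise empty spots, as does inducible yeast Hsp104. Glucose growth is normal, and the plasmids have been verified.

Likely cause: Aggregation outruns a chaperone induced at the same moment. Writing off the colonies as spontaneous mutants can therefore lose active cDNAs. Survivors probably reflect gradual depletion of Rnq1 prion seeds.

Check: Tally colonies across independent transformants. A repeated excess over empty vector points to suppression.

Remedy: Induce in liquid before plating. Grow fresh transformants of a single [RNQ+] stock in selective lactate at 30°C, then give a portion of each one night in selective 2% galactose. Spot density-matched tenfold series from induced and uninduced portions on selective galactose and glucose. Score mainly the induced portion, where active clones should fill their spots evenly and vector should remain inhibited. Weaker glucose growth can reflect death during induction.

Cautions: This remedy has narrow support and may not carry over to plant proteins, so establish the induction time with Hsp104 and vector first. Do not passage for days, since even controls can accumulate soluble Rnq1. Validate positives by retransformation, a reporter expression check and Rnq1 fractionation.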